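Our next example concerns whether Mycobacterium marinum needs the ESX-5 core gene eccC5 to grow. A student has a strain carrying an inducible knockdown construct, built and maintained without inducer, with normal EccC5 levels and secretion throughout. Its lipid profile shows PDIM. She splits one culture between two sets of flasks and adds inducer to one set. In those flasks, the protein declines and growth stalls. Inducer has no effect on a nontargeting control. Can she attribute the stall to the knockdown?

Yes, she can. Trouble arises when you isolate a mutant that must survive without ESX-5, because that selects for leaky outer membranes, even in cells that still make PDIM. For such a clone, you would first compare ampicillin sensitivity in the parent, mutant and complemented strain. But her cells had working ESX-5 until the experiment began, so that selection never took place. Both sets of flasks also came from one culture and share its background. She should compare the growth curves as usual and report that the knockdown impairs growth.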